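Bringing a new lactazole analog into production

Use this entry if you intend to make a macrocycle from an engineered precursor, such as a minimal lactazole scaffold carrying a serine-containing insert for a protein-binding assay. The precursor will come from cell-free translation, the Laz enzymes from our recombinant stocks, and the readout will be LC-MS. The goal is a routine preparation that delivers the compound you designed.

1. Calculate the intended product's mass and the masses one water above and below it. For doubly charged ions, the spacing is about 9.01 in m/z. Decide now whether the insert's serine should remain unmodified, because this defines success.

2. Translate one batch and divide it into three 2.5 µL portions to compare addition schedules. This comparison is the essential part. Wild-type LazA gives its native product when the enzymes start together, but gains or misses a dehydration when azoles are installed beforehand. Whether an engineered precursor will do likewise is an open question.

3. Give the first portion 12.5 µL of complete mix: 2 µM each LazB, LazC and LazF; 1 µM each LazD, LazE and Streptomyces glutamyl-tRNA synthetase; 10 µM Streptomyces tRNA-Glu; 5 mM ATP; 10 mM MgCl2; 1 mM DTT; and 50 mM Tris, pH 8.0. Leave it for about 16 hours at 25 °C. These conditions process the wild type cleanly.

4. Treat the second with LazDEF, then add LazB, LazC, tRNA and synthetase together. This underdehydrates the wild type, yet efficiently matures most minimal-scaffold precursors with randomized inserts. Inserts containing serine or threonine can give mixtures, though that warning rests on just one sequence, so inspect yours directly.

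5. Treat the third with LazDEF, then the dehydratase with tRNA and synthetase, and finally LazC. This allows dehydration to proceed before any ring closes, which overdehydrates the wild type.

6. Keep dehydratase concentration and contact time the same in all three. Otherwise, a longer exposure could pass for an effect of order.

7. Extract all three calculated ions from every run, and use MS/MS to check where water was lost. A strong macrocycle peak may still be the wrong compound.

8. Adopt the schedule that gives your designed product most cleanly, and record it as the procedure for that precursor.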